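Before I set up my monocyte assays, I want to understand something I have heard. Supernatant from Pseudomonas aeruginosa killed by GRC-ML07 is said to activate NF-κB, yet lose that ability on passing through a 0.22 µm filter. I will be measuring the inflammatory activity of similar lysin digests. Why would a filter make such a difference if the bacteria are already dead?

The loss is real, but its cause is unsettled. The lysin might gather lipopolysaccharide, peptidoglycan and DNA into aggregates too large to pass. The membrane might simply catch dead cells and pieces of wall. It might also adsorb soluble stimulants. All three would give me a quiet filtrate, so that result could not choose among them.

Filtered broth from untreated P. aeruginosa is strongly active, but that gives me no reassurance. It comes from a growing culture, whereas my samples will be harvested cells treated with enzyme.

Do I need the mechanism to proceed? I don't, since skipping the filter avoids all three kinds of loss. What I need is evidence of sterility and a comparison using my own digests.

I'll filter a small part of each, plate 100 µL of both versions on Mueller–Hinton agar overnight at 37 °C, and insist on no colonies. Then I'll put 20 µL onto 50,000 monocytes in 180 µL for 20 hours, with buffer and lysin-only wells and a viability check. My conclusions will rest on the sterile, unfiltered version.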